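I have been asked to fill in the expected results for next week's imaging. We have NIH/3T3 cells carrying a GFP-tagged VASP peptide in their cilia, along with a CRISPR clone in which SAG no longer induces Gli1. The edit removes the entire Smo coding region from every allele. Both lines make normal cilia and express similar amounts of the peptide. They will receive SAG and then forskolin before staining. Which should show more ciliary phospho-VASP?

Can I go from absent Gli1 induction to high phosphorylation? That inference fails when a cell makes an altered SMO that cannot drive transcription but still suppresses the ciliary PKA reporter. W622A/R632A/R633A behaves that way, whereas A635S weakens suppression. Findings on such mutants vary between labs, so with one of those I would check each readout in our own cells.

This clone has no Smo coding region, however. There is no SMO protein to retain any activity, and the clone is simply the null reference. The ordinary prediction stands, and I will write down higher phospho-VASP in the clone than in the SAG-treated parent.

I will give both lines 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes, adjusting forskolin to an intermediate response that H89 blocks. After outlining cilia on GFP, I will subtract local background in each channel, divide phospho-VASP by GFP, and compare biological replicate means. This question needs no additional mutant lines.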